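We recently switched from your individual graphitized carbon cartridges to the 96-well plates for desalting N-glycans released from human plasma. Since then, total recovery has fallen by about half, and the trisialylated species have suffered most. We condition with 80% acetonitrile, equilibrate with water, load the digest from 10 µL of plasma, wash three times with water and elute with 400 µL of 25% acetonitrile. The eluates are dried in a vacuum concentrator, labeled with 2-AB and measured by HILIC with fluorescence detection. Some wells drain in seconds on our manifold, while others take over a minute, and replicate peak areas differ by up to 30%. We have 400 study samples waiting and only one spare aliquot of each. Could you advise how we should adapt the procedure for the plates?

The most likely cause is the lack of acid in your eluent, since highly sialylated glycans bind strongly to carbon. Uneven flow probably explains the scatter. I'd adapt the procedure as follows, scaling volumes to your bed size:

1. Condition with three 500 µL portions of 80% acetonitrile containing 0.1% TFA, then three of water. Keep the beds wet.

2. Dilute digests to about 500 µL with water and centrifuge them, since precipitated protein blocks wells.

3. Load over several minutes at minimal vacuum, with unused wells sealed. If flow remains uneven, centrifuge the plate instead, starting around 50 to 100 × g.

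4. Wash three times with 500 µL of water.

5. Elute with three 200 µL portions of 40% acetonitrile containing 0.1% TFA, soaking for two minutes each.

6. Dry promptly without heat, since warm acid removes sialic acids.

Before using any study aliquots, compare both eluents and your old cartridges on pooled plasma, with six replicates each. Re-elute the original-method wells with the acidic eluent, as recovering trisialylated glycans confirms incomplete elution. Glycans in the flow-through instead call for slower loading or more sorbent.

Aim for cartridge-like profiles and major peak CVs below about 10%, then include pooled controls on every plate. If the plates still fall short, use the cartridges, or validate labeling the dried digest directly followed by HILIC cleanup.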